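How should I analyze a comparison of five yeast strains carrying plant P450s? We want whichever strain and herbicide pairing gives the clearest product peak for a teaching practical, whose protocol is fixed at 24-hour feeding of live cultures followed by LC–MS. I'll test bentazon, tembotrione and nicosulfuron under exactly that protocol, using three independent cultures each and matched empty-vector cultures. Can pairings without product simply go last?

Background oxidation by yeast is the obvious worry, and your empty-vector cultures account for it. You are also taking blanks from a single format at face value, which is risky when they become claims about enzymes, since a format can conceal real activity. Nicosulfuron may well do this to you. It can give nothing in cells, probably through poor uptake, although microsomes with NADPH hydroxylate it.

But you are choosing what works in a fixed live-culture protocol, and testing that same protocol. Activity hidden from you will be equally hidden from your students, so finding it in microsomes couldn't change your choice.

Put those pairings last, labeled "no product detected in culture". Rank the rest by mean signal over the empty-vector background, and choose one that gives a clear peak in all three cultures.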